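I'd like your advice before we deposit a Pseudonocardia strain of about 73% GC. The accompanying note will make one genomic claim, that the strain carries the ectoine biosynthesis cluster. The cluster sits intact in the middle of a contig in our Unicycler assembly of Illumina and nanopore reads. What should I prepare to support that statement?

Your current assembly is enough. At this GC content, hybrids built on short reads can omit whole clusters. Labs differ in whether they see this, so you would check against a long-read-only assembly before saying that something was missing. Your cluster is intact, however, and you are claiming only its presence. Sequence lost elsewhere cannot undo that.

Align the cluster to a characterised ectoine cluster, record its coordinates and gene order, and give the Unicycler version. Then state that the strain carries it and go ahead with the deposit.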